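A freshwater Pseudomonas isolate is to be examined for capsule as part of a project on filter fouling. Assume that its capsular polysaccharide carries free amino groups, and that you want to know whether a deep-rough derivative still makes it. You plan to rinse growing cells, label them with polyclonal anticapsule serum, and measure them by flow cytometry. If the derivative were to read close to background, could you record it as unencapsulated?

**Do not score it negative from live cells.** In deep-rough Shigella sonnei 53G ΔgalU, which makes an amino-bearing capsule, live staining is faint and changeable. The same strain binds polyclonal Phase I antiserum strongly and specifically if it is fixed first, though not if fixation only follows staining. Formalin may hold loose capsule in place, or it may expose periplasmic polymer.

The improvement is established for that strain and serum. For your derivative, the same recipe is the first thing to try, with controls to check that it transfers.

**Repeat the assay in this order.**

1. Harvest the derivative and a polymer-negative control strain at OD600 0.5.
2. Skip the initial rinse. Bring each to 2 × 10^7 CFU/mL in PBS with 0.5% formalin and agitate overnight at room temperature. This is the essential change.
3. Wash and divide the cells among capsule antiserum, unrelated antiserum and secondary-only tubes.
4. Incubate with the sera for one hour at 4°C. The Shigella antiserum is used at 1:5000, but titrate your own.
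5. Wash with PBS containing 1% BSA, then give all tubes fluorescent secondary for one hour on ice.
6. Wash once more and post-fix for 20 minutes on ice in 4% formalin in PBS.
7. Acquire the data and subtract the secondary-only mean fluorescence from each sample mean.

**Interpret the result against the controls.** A sample that stays dim leaves the question open, since your epitope might not tolerate formalin. Before placing any new signal on the cell surface, confirm that an antibody to a periplasmic protein stains permeabilized cells but not those that are merely fixed. If the fixed derivative is bright while the polymer-negative strain and unrelated serum stay at background, record it as making the capsular polymer.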